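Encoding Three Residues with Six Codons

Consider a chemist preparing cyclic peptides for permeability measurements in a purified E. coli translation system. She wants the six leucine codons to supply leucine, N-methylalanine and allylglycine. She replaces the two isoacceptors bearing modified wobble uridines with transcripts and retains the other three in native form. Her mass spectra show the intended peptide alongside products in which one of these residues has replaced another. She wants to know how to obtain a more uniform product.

Such mixtures arise when differently charged tRNAs compete for one codon. Correct pairing does not ensure victory: a native tRNA, probably aided by its modifications, can displace a perfectly paired transcript.

The chief remedy is to even the competition by preparing all five isoacceptors as transcripts. Hyperaccurate S12 ribosomes are also needed, although they cannot substitute for this change. They discriminate against third-position G:A pairs, written anticodon first, while tolerating C:A.

Assignments are then established by measurement. Each transcript receives a distinct leucine isotopologue, and equal abundance is verified by derivatization, nuclease P1 digestion and mass spectrometry. Six reporters, one per codon, are translated with about 5 µM of each tRNA for 30 minutes at 37 °C, without free leucine or its synthetase. After peaks within four daltons are corrected for natural isotope overlap, share = one tRNA's intensity / summed intensity of all competitors.

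Each codon goes to its dominant reader, and a combined template is checked by mass, first with leucine labels and then with the intended residues. Evidence on mixed sets is sparse, so any alternative mixture requires its own measurement.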